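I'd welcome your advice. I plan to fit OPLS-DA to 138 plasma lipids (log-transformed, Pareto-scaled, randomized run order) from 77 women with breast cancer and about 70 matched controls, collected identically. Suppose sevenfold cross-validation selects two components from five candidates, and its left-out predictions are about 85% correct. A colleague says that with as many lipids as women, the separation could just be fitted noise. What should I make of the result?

Suppose we take this model to new women and it fails. What could our checks have missed? We start with your colleague's suspect. With 138 lipids and about 147 women, OPLS-DA can draw a handsome score plot from noise. But fitted noise doesn't predict women who were left out. There we'd expect about 50% correct, give or take roughly four or five percentage points, and we have 85%. We did use the same folds to choose the number of components, which flatters the result, but picking among five closely related models typically buys a few points. We would need over thirty.

So we step back and ask whether the left-out women were really left out. If we had picked lipids by their group differences, or run the orthogonal filtering on everyone before splitting, the labels would have leaked in, and cross-validation could look excellent on noise. But the plan uses all 138 lipids, and standard OPLS-DA cross-validation refits the model within each fold. The log transform and Pareto scaling use no labels, so even scaling the whole table beforehand would contribute very little.

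One step further back, cross-validation can't see a systematic difference in how the samples arose, because it would be present in every fold. Different tubes, processing delays or instrument drift can shift lipids substantially. Here, though, identical collection, matching and randomized run order address those routes, and we have no particular reason to think that one survived strongly enough to classify most of the women.

We should therefore read this as a real, predictive difference in plasma lipids between these patients and controls, which fitted noise does not explain. We report about 85% cross-validated accuracy, with a rough 95% margin of six points, noting slight optimism from component selection. Permuting the labels and repeating the whole procedure should give your colleague a distribution near 50%. Performance as a diagnostic test in other women remains a question for an independent cohort.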